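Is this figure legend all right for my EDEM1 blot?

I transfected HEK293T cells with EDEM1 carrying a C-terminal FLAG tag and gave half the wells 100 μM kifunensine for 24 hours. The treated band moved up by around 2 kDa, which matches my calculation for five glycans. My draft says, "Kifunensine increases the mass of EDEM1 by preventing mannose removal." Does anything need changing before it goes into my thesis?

For now, write, "EDEM1 migrated more slowly after kifunensine treatment, which could reflect glycan or polypeptide processing."

Under conditions like yours, tagged EDEM1 can stay above its control after the N-glycans have been stripped off, so mannose need not be the whole story. Its signal sequence comes off slowly, leaving both soluble protein and a membrane-anchored form some 2–4 kDa heavier. Accumulation of the latter would match your calculation just as well. That mechanism is unproven, and the evidence for the lingering shift is limited and qualitative.

You can check with one blot. Split each denatured lysate, add PNGase F to one half, and load undigested control, digested control, digested treated and undigested treated, in that order. Make sure the digestion has finished.

Level bands in the middle lanes support your original legend. A step between them calls for "Mannose retention alone does not account for the shift." Subtract that step from the outer lanes' gap to approximate the glycan share. Offer signal retention as a hypothesis unless you have direct N-terminal evidence.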